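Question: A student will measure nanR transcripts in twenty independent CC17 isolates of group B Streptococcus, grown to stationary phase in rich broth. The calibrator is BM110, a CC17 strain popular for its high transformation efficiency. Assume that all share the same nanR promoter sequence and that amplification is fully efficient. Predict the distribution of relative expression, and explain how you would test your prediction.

Model answer: The calibrator was chosen for one property and is assumed to be ordinary in another. A control has biology of its own, which is easily assigned to the wrong source. Thus hamster cells, supposedly blank for particles targeting a human receptor, admit a few, probably through their native receptor, and background is overestimated.

Here the baseline errs downward. Efficient transformation hints at a missing defence against foreign DNA, and BM110 indeed lacks the restriction-modification system SagCOH1II. Its methylation is known to increase nanR transcription, so identical promoter sequences need not give values near one. Higher readings would be wrongly called overexpression.

About 90% of CC17 isolates are carriers. I therefore predict roughly eighteen above one, and about two near BM110, which behaves like a deletion mutant. The size of the gap must be measured. I would determine carriage by PCR, verify methylation by protection from digestion, and include a known carrier and noncarrier in each run. With isolates as replicates, normalised expression should separate by carrier status.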